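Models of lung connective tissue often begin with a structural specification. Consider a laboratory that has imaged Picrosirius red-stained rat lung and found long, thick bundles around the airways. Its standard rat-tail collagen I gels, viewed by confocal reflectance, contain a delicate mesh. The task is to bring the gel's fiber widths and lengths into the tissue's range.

The dimensions recorded in a gel image are established during assembly, as collagen fibrils nucleate, elongate and gather together. Dissolved polymers alter this process by taking up space. Uncrowded gels have the smallest fibers, whereas 8 kDa polyethylene glycol (PEG) at 100% fractional volume occupancy produces tissue-scale bundles at 37 °C. Traditional gelation at 4 °C achieves less. Increasing PEG size at fixed occupancy reduces both length and width, an effect tentatively attributed to viscosity.

For lung, therefore, select 8 kDa. Full occupancy corresponds to M / (2.52 × R³) mg/mL, where M is molar mass in g/mol and R is hydrodynamic radius in nm. A radius of 2.5 nm implies about 200 mg/mL, an estimate worth bracketing. Blend twice this concentration in PBS 1:1 with 2.25 mg/mL collagen at pH 7.5. Incubate for one hour, then give two PBS washes.

These relationships rest on one laboratory's work and should be confirmed by analyzing gel and tissue identically. Bundling also stiffens gels severalfold and does not guarantee native density or alignment.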